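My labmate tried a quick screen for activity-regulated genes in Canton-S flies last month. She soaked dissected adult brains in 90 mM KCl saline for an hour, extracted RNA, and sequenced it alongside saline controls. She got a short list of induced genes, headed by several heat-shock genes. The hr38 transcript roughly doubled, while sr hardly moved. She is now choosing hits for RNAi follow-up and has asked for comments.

The one-hour harvest stands out because the stimulus was potassium. That timing works for optogenetic or thermogenetic firing, but fly brains in KCl turn on activity genes more slowly. Weak markers beneath a layer of heat-shock genes suggest early collection, even if depolarization worked.

Before ordering RNAi lines, she should repeat the experiment with 90 minutes of continuous KCl, lyse immediately, and include time-matched saline and freshly dissected controls. She should choose candidates once hr38 clearly exceeds the controls and stress genes have stopped dominating the list.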